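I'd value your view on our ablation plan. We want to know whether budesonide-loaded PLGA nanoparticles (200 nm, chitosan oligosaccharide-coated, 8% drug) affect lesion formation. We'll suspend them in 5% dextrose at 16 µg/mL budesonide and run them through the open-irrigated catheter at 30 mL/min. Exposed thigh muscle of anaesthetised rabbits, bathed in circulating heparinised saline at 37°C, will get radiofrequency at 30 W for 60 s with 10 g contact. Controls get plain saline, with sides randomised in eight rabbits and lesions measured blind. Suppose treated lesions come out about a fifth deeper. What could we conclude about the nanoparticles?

Lesion depth depends on how much of the 30 W ends up heating muscle, so it helps to follow the current. It leaves the electrode by two parallel routes, one into the tissue and one into the surrounding fluid. Saline conducts better than muscle, so a large share is normally lost to the fluid and the heat is carried away. Your treated arm irrigates with 5% dextrose, which barely conducts. At 30 mL/min it continually displaces saline from around the tip, even in a circulating bath, and sends more of the current into the muscle. At fixed power that makes a hotter, deeper lesion, and a fifth more depth is well within what I would expect from the vehicle alone.

Could the particles themselves change the impedance? At 16 µg/mL budesonide and 8% loading, you have 0.2 mg/mL of particles, roughly 0.02% by volume. Neither that volume nor the coating's counterions should matter much beside the removal of 154 mM sodium chloride.

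As for the drug, about 480 µg passes through the catheter in the minute, but most will wash into the bath, largely still encapsulated. Little will reach the lesion's edge millimetres down, and steroid effects on inflammation and oedema mostly take hours, so they are a poor explanation for an acute increase in depth.

You could therefore conclude that the dextrose suspension makes deeper lesions than saline, but you could attribute none of that to the nanoparticles. The dextrose is the likeliest cause, and randomising sides cannot separate the two. Make the control 5% dextrose alone, with matched flow and temperature, and add blank coated particles in dextrose if you want to distinguish drug from carrier. Record impedance and steam pops, since pops become more likely with dextrose. I would expect most or all of the difference to disappear against the matched vehicle.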